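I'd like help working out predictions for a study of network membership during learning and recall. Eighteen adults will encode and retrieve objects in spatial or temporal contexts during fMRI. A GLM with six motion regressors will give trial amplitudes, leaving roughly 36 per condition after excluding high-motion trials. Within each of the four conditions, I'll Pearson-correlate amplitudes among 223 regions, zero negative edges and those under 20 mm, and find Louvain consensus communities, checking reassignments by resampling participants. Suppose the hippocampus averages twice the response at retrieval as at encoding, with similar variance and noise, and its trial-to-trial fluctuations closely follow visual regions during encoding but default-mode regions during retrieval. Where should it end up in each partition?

Let's follow the hippocampal signal from the trial to the partition. Neural activity produces a BOLD response, and the GLM turns that into about 36 amplitudes per condition. We can write each as the condition mean plus a trial-specific deviation. At retrieval the mean doubles, so could stronger activation alone pull the hippocampus into another community?

Pearson correlation subtracts each region's mean, and because we correlate within each condition, the doubling gets left behind at this step. Activation could still matter if it enlarged the shared fluctuations relative to noise, but we have stipulated similar variance and noise. What passes into the matrix is which regions rise and fall with the hippocampus: visual regions at encoding and default-mode regions at retrieval.

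Next we discard edges, so could we lose the ones carrying that information? Zeroing negative values leaves these strong positive correlations intact. The 20 mm rule removes nearby medial temporal partners and perhaps some fusiform ones. To change the assignment it would have to remove much of the hippocampus's connection to either network, yet most occipital, posterior cingulate, angular and medial prefrontal regions lie well beyond that distance.

Finally, Louvain favors the community where a region's connection weight most exceeds that expected from overall node strengths. Could the short series blur that preference? With 36 trials, the standard error of a Fisher-transformed correlation is roughly 0.17 per person, or 0.04 across eighteen before individual differences. That could unsettle a near tie, but close tracking of one network should give a much larger margin, which our participant resampling will check.

We should therefore find the hippocampus in the visual community in both spatial and temporal encoding, and in the default-mode community in both retrieval conditions. The move reflects its changed trial-to-trial coupling, and we would predict the same move without the doubled mean response.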